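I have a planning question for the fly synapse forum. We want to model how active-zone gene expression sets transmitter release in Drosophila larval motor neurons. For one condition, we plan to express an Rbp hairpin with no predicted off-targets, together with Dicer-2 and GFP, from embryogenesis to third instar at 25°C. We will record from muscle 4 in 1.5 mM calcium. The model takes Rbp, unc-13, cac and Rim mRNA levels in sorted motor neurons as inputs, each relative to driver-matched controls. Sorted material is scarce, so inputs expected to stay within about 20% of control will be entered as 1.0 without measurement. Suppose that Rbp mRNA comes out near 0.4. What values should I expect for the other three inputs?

The tempting answer is 1.0 for all three, since the hairpin targets only Rbp. Direct silencing of the others is unlikely given the off-target prediction. Driver-matched controls should cancel the effects of Gal4, and of Dicer-2 and GFP if they carry both. Your recording calcium has no bearing on transcripts in sorted cells. Losing Rbp can also disturb Cac clustering, but that protein-level effect need not change cac mRNA.

However, a specific hairpin only tells you what gets cut. It doesn't tell you how the neuron responds. These cells will spend days of development short of a transcript important for release, at a synapse with strong homeostatic regulation. Compensation could raise other active-zone transcripts, or shared regulation could lower them together. The response might be entirely post-transcriptional, but nothing you describe establishes that, let alone within 20%.

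An error here would also be hard to notice. If unc-13 or cac fell alongside Rbp while entered as 1.0, the model could still fit your recordings by attributing the whole release defect to Rbp. That would distort the very relationship you want to estimate.

Scarcity is a weak obstacle, because you already need sorted cells to measure Rbp. Three more assays on that cDNA should require primers and perhaps targeted preamplification, without another sort.

I would therefore treat unc-13, cac and Rim as unknown and measure all three in the same knockdown and control samples as Rbp, with enough biological replicates to resolve a 20% shift. If pressed, I would guess near 1.0 for any one of them, but I have low confidence that all three will stay inside your window, and an Rbp value of 0.4 predicts neither the size nor the direction of a change. None qualifies for entry as 1.0 unmeasured.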